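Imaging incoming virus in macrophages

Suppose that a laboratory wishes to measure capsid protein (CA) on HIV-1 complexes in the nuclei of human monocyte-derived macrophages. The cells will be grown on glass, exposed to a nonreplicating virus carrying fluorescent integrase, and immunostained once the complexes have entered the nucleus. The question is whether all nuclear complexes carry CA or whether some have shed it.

Macrophages can show nuclear CA without drug treatment, which makes it tempting to score dim spots as uncoated. Yet some of their CA is masked, and 15 µM PF74 for 1 hour exposes it. Requirements differ among cells: HeLa-derived TZM-bl cells need either PF74 or methanol, whereas SupT1 and activated primary CD4+ T cells need both.

Validate the macrophage stain on four coverslips, given neither treatment, PF74 only, methanol only, or both. Apply the drug for the last hour of culture, with DMSO on the others. All four receive 15 minutes of 4% formaldehyde and 10 minutes of 0.5% Triton X-100. The methanol coverslips then spend 10 minutes in the ice-cold solvent. Measure CA within nuclear integrase spots, and compare spots per nucleus with the DMSO control in case the drug leaves a biased subset.

PF74 can open and relocate capsids, so study their position, integrity and DNA exposure in its absence. If methanol alone matches the combination, omit the drug. Otherwise, keep the pulse when scoring CA.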